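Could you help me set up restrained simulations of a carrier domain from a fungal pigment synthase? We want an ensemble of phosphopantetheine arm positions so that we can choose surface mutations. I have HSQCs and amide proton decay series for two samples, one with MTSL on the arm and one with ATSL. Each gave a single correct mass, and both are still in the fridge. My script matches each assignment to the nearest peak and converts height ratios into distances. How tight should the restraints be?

Secure the denominators before choosing bounds. ATSL can hold this mobile arm in two persistent states of identical mass, splitting the peaks that supply your best restraints. Your script would pick one component, roughly doubling the ratio and pushing the simulated arm away from real contacts. How often this happens is unknown, so inspect a holo overlay.

Confirm that your MTSL sample's spectrum is unchanged, then reduce it with fivefold excess ascorbate for two hours at 25 °C. Verify the pH, complete recovery and single peaks, and remeasure. Build ensemble-averaged restraints from Γ₂ = R₂(paramagnetic) − R₂(reduced), with bounds reflecting its uncertainty.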